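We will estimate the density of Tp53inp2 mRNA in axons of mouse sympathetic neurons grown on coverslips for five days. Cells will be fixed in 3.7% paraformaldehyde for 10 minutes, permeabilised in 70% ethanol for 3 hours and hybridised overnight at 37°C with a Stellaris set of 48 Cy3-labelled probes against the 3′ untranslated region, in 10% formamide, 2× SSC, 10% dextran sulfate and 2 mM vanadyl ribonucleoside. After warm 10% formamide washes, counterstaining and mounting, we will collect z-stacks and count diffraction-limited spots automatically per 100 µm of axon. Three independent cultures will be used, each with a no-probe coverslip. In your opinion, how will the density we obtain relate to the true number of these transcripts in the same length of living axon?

A countable spot needs many probes in one place, roughly 15 to 30 of the 48. An unrelated RNA will usually bind only one or two, making it about tenfold dimmer. The no-probe coverslip tests only autofluorescence, but stray binding would have to assemble many fluorophores to pass the threshold, which should be uncommon in thin axons.

Crowding could instead merge real spots. With resolution near 0.3 µm, randomly spaced transcripts would lose roughly 6% of their count at 20 per 100 µm, and about a quarter at 100 per 100 µm. Axonal mRNAs are generally sparse, so this loss should be modest in single axons. Granules holding several copies would also count once, but would show up as unusually bright spots.

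Incomplete detection works in the same direction. Probe is in vast excess and crosses a submicrometre axon far faster than the overnight incubation requires, but some transcripts will be lost or masked by fixed proteins.

The measured density should therefore be a reasonable, somewhat low estimate of the living density, roughly within twofold, for transcripts carrying the probed region. It should be reported as puncta per 100 µm of individual axon, with spot intensities used to check that most represent single molecules.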